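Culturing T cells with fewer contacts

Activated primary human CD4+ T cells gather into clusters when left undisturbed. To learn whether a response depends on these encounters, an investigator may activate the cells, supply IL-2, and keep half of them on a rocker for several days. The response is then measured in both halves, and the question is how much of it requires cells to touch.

Expect rocking itself to lower surface CD25 and ICAM-1, despite prior activation and added IL-2. A weaker response may therefore reflect less activated cells, even when growth is normal.

Using identical plates, stain both markers at the split, at about 48 hours and at each assay. For each donor's untreated live single cells, calculate d = log2(rocked intensity / static intensity). If d is negative, report differences in the response as combined effects of agitation, contact and activation. Evidence is limited and laboratories disagree, so verify the decline in your own cultures.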